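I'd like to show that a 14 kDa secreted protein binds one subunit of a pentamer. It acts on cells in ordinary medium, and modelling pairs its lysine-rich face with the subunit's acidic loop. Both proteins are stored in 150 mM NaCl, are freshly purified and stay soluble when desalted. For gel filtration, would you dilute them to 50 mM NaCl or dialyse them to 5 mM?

You are asking a single reversible contact to endure purification. Procedures that sort molecules also tend to dislodge their looser companions, so association gets underestimated. Something similar probably happens when proteins are precipitated and unfolded before import into mitochondria: helpers from the extract are left behind, and import can fall.

Your small protein is the loose companion. Without the pentamer's multiple contacts, it may slip off as salt shields the charges and the column dilutes it, giving you a false negative.

Choose dialysis. Despite working in medium, a complex like yours may hold together at 5 mM NaCl and largely come apart at 10 mM, though your limit may differ from that lone precedent. Use 20 mM HEPES, 5 mM NaCl, pH 7.2, throughout. Add no undialysed stock, since just 3% by volume nearly doubles the salt. Free basic protein may never elute, which is fine, but require both bands in a shared peak and run each protein alone. Then seek the complex without resin, by native mass spectrometry in 5 mM ammonium acetate.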